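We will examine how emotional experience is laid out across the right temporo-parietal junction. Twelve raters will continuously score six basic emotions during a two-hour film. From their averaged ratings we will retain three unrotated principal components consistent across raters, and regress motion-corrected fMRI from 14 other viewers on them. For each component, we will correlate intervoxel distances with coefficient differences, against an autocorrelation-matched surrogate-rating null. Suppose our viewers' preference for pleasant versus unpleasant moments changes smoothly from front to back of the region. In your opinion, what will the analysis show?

The components are unrotated, so their axes are set by variance in the ratings, and the cortex need not use those same axes. Rotation would mix the coefficient maps and change their labels. Could that hide or invent this gradient? It would be hidden if pleasantness lay largely outside the retained components, but happiness tends to oppose sadness, fear, anger and disgust, making pleasantness very likely to dominate a leading component. Rotating the three would leave their combined fitted response unchanged, and the front-to-back change in preference would still be there. The choice of axes therefore does not threaten this prediction.

The analysis should show a positive correlation between distance and coefficient difference for the pleasantness component, probably the first. Given adequate signal, it should exceed the surrogate null, which retains the imaging data's spatial smoothness. Mapping those coefficients will reveal the front-to-back progression, since the correlation itself carries no direction. The supposition does not require gradients for the other two components.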